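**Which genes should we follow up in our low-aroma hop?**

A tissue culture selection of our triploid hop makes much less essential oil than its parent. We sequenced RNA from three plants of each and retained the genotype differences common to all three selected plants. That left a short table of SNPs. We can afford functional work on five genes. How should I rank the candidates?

**Best answer:** Rebuild the table before ranking it, because it could be missing whole blocks of genes. Plants from one cultured line may be chimeras or carry different deletions. Your filter removes a deletion whenever one sequenced plant lacks it, even if nearly all the others in the line carry it. Keep the current table as candidate point markers.

Using well-covered sites heterozygous in all three parental plants, plot each selected plant's allele fractions separately along the chromosomes. Flag complete or partial losses running through neighboring genes, including those in a single plant. Losing one of three copies should also shift the surviving heterozygous sites from 1/3 or 2/3 toward 1/2.

Check a couple of sites per region in genomic DNA, and confirm dosage by digital PCR. Then genotype dozens of plants and several organs, with parental controls, because your three samples cannot establish prevalence.

Now prioritize genes in changes that accompany low oil across those plants. They remain candidates until tested functionally, and deletions in unexpressed or homozygous regions will have escaped this search.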